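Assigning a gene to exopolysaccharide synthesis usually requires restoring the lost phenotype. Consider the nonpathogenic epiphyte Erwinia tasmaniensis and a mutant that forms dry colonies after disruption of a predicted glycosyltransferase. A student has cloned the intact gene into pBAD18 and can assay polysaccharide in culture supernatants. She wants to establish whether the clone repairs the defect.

The culture without arabinose is a primary test. Basal transcription can provide sufficient enzyme, whereas standard induction can reduce production to the mutant level. Assay mutant and wild type, each bearing clone or empty vector, at zero and 0.2% arabinose without glucose. Match growth phases and normalize to cell density. Reproducible uninduced rescue demonstrates complementation. If induction makes the clone-bearing wild type grow or produce less than its vector control, disregard failed rescue at that dose. How widely this behavior occurs is unknown, so always examine both conditions.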